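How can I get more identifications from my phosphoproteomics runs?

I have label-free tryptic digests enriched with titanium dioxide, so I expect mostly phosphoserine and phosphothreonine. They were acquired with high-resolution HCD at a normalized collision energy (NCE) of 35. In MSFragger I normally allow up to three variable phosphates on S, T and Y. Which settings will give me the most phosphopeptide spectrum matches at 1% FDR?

Best answer: Take phosphate out of the variable modifications and search it only as labile mass offsets. At NCE 35 most phosphates fall off, so your current search predicts many fragments that are barely there. Expect roughly a third more matches, though margins vary, so confirm this on a few files.

Resist keeping the variable modification alongside the offsets. That hybrid roughly ties near NCE 25, but at your energy its intact-phosphate candidates add little evidence, and offsets alone should find around 15% more.

Enable labile mode with offsets of 0, 79.96633, 159.93266 and 239.89899, restricted to S, T and Y. The summed masses cover doubly and triply phosphorylated peptides. Turn on delta mass localization, set the fragment remainder to −18.01056, and leave diagnostic and peptide remainder ions empty. Keep neutral loss removal on.

Report mass shifts as variable modifications, validate with Percolator and filter to 1% FDR. Finally, assign sites with PTMProphet in lability mode, omitting its phosphoric acid neutral loss so that water losses cannot mislead it.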